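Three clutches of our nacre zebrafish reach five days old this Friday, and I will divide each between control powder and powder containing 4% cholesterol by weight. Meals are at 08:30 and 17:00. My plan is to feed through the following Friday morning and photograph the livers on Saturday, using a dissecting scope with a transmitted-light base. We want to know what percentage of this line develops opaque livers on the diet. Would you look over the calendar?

Move the photography to Sunday so that the larvae go a full 48 hours without food. Saturday would be little better than scoring them freshly fed, and could cost you about a quarter of your responders. You might expect the extra day to use up liver fat, but opacity actually grows stronger and more uniform.

On the final Friday, feed at 08:30 and transfer all groups to clean water at 10:30, leaving food debris behind. Skip every subsequent meal. On Sunday at 10:30, anesthetize and image them using one setting each for illumination, exposure and white balance. Count the opaque livers, and measure mean liver gray value over mean neighboring muscle gray value, where a lower result indicates greater opacity.

The fasted controls should be clear. If they darken, starvation may be contributing. Stain some larvae with Oil Red O to establish that the darkness reflects lipid.

This timing is not widely validated, so follow several nacre larvae per diet in separate wells from Friday through Sunday. Going beyond Sunday has no demonstrated advantage. Present your percentage as fasting-associated steatosis and specify the 48-hour fast.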